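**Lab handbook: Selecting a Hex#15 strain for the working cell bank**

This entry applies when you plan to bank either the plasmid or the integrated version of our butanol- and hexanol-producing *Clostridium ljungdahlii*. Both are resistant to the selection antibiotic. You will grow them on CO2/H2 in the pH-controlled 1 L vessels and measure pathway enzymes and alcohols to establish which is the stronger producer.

Enzyme totals that match early in these strains can differ nearly threefold by stationary phase.

1. Run triplicates with equal antibiotic, gas and pH, because unequal treatment can distort the production gap.
2. Measure enzymes in early exponential phase to establish a baseline.
3. Measure again as each strain enters stationary phase, because the first sample misses the plasmid strain's decline and the integrated strain's rise.
4. Assay butanol and hexanol once they stop accumulating. Output is what we need, so bank the strain with the higher final titer.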